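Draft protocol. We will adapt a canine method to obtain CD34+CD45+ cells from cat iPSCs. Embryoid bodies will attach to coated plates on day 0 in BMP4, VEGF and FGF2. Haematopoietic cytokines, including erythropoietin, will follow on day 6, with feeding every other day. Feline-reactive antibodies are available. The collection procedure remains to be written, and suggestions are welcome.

Comments. Your target is an intermediate, and intermediates can dwindle while their products pile up. Bacteria that make brown pyomelanin have little precursor left once dark, probably because it oxidises quickly.

Abundant floating cells could be as deceptive as that colour, leading you to collect late and decide that cat cells make no progenitors. In dogs, these apparently primitive cells peak on days 6–7 and can disappear by day 9, for unknown reasons. Feline timing needs checking.

1. Stain floating and adherent fractions daily on days 5–9, extending the series if no peak is enclosed.
2. Record when round cells first emerge.
3. Provisionally harvest on day 7, then adopt whichever day gives most double-positive cells per well.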